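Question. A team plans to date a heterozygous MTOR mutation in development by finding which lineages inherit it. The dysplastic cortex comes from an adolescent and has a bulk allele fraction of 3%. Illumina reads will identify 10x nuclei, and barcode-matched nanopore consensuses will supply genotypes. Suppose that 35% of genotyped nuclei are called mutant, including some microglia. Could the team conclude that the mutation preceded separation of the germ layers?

Model answer. The inference rests on a few positives drawn from a largely negative population, with no measure of false calls. In such searches, errors can be more numerous than real events. Tumour mitochondrial DNA offers a precedent: low-level artifacts, whose source is unknown, inflate mutation counts even when many reads support them.

Here, a few miscalled microglia would suggest an ancestor shared with neurons and push the date too early. Bulk DNA predicts roughly 3–6% mutant calls, so 35% points to artifacts, possibly chimeras or barcode and molecular identifier (UMI) errors. The conclusion is not yet supported.

Because overcalling can survive barcode matching and consensus, the team should also construct a strict set, requiring each barcode and UMI pair in the Illumina data for MTOR. Only this set should define the carrier lineages, with permissive calls kept for expression comparisons within them. Surviving mutant microglia should not be automatically deleted, since labs disagree on their status and a truly early mutation could reach them. Their genotype should be checked in DNA, ideally from single nuclei, because sorted pools may contain other cells.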